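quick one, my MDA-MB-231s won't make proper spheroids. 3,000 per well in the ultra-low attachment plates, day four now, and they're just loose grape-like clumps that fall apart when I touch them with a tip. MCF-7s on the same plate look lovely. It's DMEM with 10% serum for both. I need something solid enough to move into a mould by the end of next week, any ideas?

Add some Matrigel. MDA-MB-231s lack E-cadherin, so unlike MCF-7s they usually stay as loose clumps unless they have matrix to grip, and waiting longer rarely helps.

I'd reseed now:

- Thaw Matrigel or Geltrex on ice and mix it into ice-cold complete medium with chilled tips, to give 2.5% by volume once the cells are in.
- Seed 3,000 to 5,000 cells in 100 µl per round-bottom ULA well.
- Spin straight away at about 300 g for 5 to 10 minutes, ideally cold, so the cells gather before the matrix sets.
- Leave them undisturbed for three days, by which time they should be compact enough to move.

Given your deadline, run a few wells at 1.5% and 3.5% too. If they stay loose, go higher, and if you get scattered satellites or invasive spikes, go lower and check the spin. If you have no Matrigel, neutralised collagen I at roughly 10 to 50 µg/ml is worth trying. You can also add cold Matrigel medium to your current clumps and spin them, though a fresh start gives more uniform spheroids.

Transfer with a wide-bore or cut tip rinsed in BSA. If the mould is for sectioning, fix them in the well first with 4% PFA for 30 to 60 minutes, and set any fragile ones in a drop of low-melting agarose before moving them.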